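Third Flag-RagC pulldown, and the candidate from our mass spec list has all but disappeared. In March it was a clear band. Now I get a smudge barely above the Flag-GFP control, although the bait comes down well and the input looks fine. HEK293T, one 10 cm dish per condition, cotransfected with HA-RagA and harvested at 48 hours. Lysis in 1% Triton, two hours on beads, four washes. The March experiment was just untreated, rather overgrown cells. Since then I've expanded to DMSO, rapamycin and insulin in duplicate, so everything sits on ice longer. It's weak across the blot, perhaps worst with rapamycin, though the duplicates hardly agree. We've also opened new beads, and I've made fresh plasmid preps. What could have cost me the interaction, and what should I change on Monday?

My best bet is that the overgrown March cells were short of nutrients, and your candidate prefers the starved Rag conformation. Rapamycin and insulin wouldn't reproduce that, as neither removes amino acids. Rapamycin can also trap mTORC1 on lysosomes, possibly crowding out other Rag partners, but that wouldn't explain your weak DMSO lanes. Next likeliest is dissociation during the longer handling, which would also explain the poor duplicates. Beads and plasmids come last given the good bait recovery, but check that HA-RagA still comes down.

On Monday, set up just five dishes: fed, starved, overgrown as in March, a starved Flag-GFP control, and a second overgrown dish whose lysate waits an extra hour on ice. To starve, rinse twice and give an hour in amino acid-free medium with dialysed serum, or EBSS. Give the fed dish fresh medium at the same time. Include 5 mM MgCl2 and omit EDTA throughout to stabilise nucleotide binding, then bind for an hour and wash three times quickly.

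Rescue by starvation points to Rag state, while loss in the delayed sample implicates handling. If everything stays weak, try 0.3% CHAPS, or crosslink cells with 1 mM DSP for ten minutes and quench with Tris before lysis.

Once the band returns, compare RagA T21N plus RagC Q120L (inactive) with RagA Q66L plus RagC S75N (active). A preference for the inactive pair would give you a pulldown much less dependent on culture conditions.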